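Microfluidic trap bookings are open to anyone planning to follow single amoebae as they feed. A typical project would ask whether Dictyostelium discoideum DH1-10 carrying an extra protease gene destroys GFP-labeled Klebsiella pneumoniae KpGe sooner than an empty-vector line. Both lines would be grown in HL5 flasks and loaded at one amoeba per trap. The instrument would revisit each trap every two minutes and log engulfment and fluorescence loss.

1. Record and match harvest densities, because equal trap loading does not equalize growth history. In glass-bottom wells, DH1-10 grown to 2–5 × 10⁶/mL extinguishes KpGe with a half-life around 15 minutes, versus a few minutes expected from sparse cultures.
2. Time sparse and dense controls on the chip and count uptake, since those timings might not carry over. A fast control could hide acceleration between visits.
3. Keep sparse cells if they are slow. Choose dense cells if only they are slow and feed normally, since that leaves room for improvement. Otherwise, try sparse cells with quicker revisits and more events.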